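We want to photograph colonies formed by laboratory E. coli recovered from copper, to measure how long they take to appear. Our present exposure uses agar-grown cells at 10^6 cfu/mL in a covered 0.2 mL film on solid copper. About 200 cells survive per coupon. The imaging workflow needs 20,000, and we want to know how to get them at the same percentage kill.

A film of volume V and density D contains DV cells. With stable controls, log reduction R leaves S = DV × 10^(−R).

Treating copper as a fixed dose shared among cells predicts that R collapses as D rises. Yet R appears roughly constant across 10^5 to 10^9 cfu/mL, possibly because the metal replenishes ions. Hence D = S × 10^R/V, which here is 10^8 cfu/mL.

This requires unchanged contact time and pre-culture, which matter much more, with liquid-grown cells surviving better. Evidence is sparse and laboratories disagree, so verify R at several densities simultaneously.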